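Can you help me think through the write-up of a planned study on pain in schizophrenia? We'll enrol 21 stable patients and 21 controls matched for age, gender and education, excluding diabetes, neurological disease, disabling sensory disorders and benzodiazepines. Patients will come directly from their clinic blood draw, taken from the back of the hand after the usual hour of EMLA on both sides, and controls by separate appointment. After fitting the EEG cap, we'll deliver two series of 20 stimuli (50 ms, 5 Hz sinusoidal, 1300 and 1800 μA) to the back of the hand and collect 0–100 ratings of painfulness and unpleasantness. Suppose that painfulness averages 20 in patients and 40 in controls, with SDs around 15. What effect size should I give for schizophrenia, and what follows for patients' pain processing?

The EMLA matters most, because only the patients will have had local anaesthetic on the skin you are stimulating. After an hour's application, lidocaine and prilocaine keep skin numb for roughly one to two hours after removal, so fitting the EEG cap will not outlast the effect. Both hands are treated, so switching sides will not help. EMLA blocks the superficial fibres that carry pain from this kind of stimulus and could plausibly account for the entire 20-point gap.

The arithmetic gives Cohen's d = (40 − 20)/15, or about 1.3, with a rough 95% interval of 0.7 to 2.0. However, that compares anaesthetized patients with unanaesthetized controls. You cannot give it as an effect size for schizophrenia or infer altered pain processing, and the unpleasantness ratings and EEG responses share the problem. Statistical adjustment cannot help, since EMLA and diagnosis coincide completely.

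As the study is still planned, test patients before the cream is applied or on a separate day, with neither group having had recent EMLA or venepuncture.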